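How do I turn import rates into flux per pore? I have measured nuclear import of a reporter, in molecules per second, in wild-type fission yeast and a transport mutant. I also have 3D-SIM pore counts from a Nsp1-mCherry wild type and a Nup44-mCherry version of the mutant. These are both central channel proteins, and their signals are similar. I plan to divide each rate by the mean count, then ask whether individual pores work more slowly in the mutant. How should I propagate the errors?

Fix the denominators first, because they may contain a bias that error propagation will miss. Spot counts differ reproducibly with the nucleoporin you tag, and neither similar signal nor a shared subcomplex guarantees agreement. If your mutant's marker reads low, its flux per pore will be inflated, possibly hiding the defect.

Put Nsp1-mCherry in the mutant and image it beside the Nsp1-mCherry wild type in every replicate, at the cell cycle stage used for your import assay. If you prefer Nup44, establish a replicated Nup44-mCherry wild-type baseline alongside your old strain. Your pair may turn out to agree. Evidence on these offsets is limited to one yeast and one pipeline, so that comparison is how you find out.

To count, repeatedly take the brightest voxel and blank a surrounding spheroid, initially 320 nm across and 625 nm deep, until you reach 25% of the nuclear maximum. Inspect the picks and lock the parameters. Wrap the points in a convex hull, removing at most 10% if this raises the share on its surface. Density is count over hull area, provided the nuclei are not lobed.

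Normalize each density to its experiment's same-marker control mean. Do likewise for counts, since your rates are per nucleus, and calculate:

Relative flux per pore = (mutant rate / control rate) / (mutant count / control count).

Take your uncertainty from the spread of this quantity across independent experiments.

Two checks remain. Neighboring pores merge, costing about 10–30% at 4–7 randomly placed pores per square micrometer. Analyze simulated nuclei with your optics and noise, then divide counts by the recovered fraction. This leaves marker offsets intact, so name the marker with any absolute flux. Also compare background-subtracted nuclear fluorescence per area in unreconstructed images. Fewer spots with unchanged fluorescence may mean clustering, which random simulations undercorrect and which would exaggerate flux per pore.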